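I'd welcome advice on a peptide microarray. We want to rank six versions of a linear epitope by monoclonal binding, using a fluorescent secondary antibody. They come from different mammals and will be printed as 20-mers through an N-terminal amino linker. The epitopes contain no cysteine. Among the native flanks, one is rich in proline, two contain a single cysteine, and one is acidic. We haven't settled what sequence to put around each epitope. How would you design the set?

You want to attribute differences to a small site, while the material around it could vary too. A signal produced by the entire probe can't tell you which part was responsible, and supposedly passive neighbours may contribute a good deal.

With native flanks, each species would bring its own context. You could rank an epitope last because of residues that the antibody never touches.

I would be most suspicious of the two cysteine-bearing flanks. In PepSeq, which captures DNA-barcoded peptides, a lone cysteine tends to depress enrichment even well outside the epitope, where one might have expected dimers to help. Disulfide formation is only a proposed cause. Other flanking changes can shift scores substantially in either direction. Tethered peptides may behave differently, so for your array this needs checking.

Print all six epitopes at the same offset in identical padding made of alanine, glycine, serine and threonine. Repeat the set in a second padding, with triplicate spots throughout. For one good binder, also introduce cysteine singly at several flanking positions, with serine or alanine replacements for comparison. A transferable penalty should appear as consistently dimmer cysteine spots. Trust the species ranking where both paddings agree, and confirm any important affinity difference by surface plasmon resonance.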